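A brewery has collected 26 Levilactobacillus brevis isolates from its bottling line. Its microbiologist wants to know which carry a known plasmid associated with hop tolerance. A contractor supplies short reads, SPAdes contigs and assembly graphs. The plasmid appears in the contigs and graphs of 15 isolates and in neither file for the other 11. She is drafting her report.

What would a quick report of "11 plasmid-free isolates" get wrong?

It could clear real carriers. Assembly can erase a complete plasmid that is well represented in the reads. Both files reflect the same simplification, so their agreement adds no assurance. She knows only that at least 15 carry it.

How should she test the 11?

She should map each set of trimmed reads jointly to the plasmid and that isolate's assembly. She then divides covered plasmid bases by plasmid length, and median plasmid depth by median chromosomal depth, comparing both with known carriers and noncarriers. Nearly end-to-end coverage at carrier-like depth indicates carriage, whereas coverage of transposons alone does not. Reassembly with plasmidSPAdes may recover the sequence, and PCR on the original extract can resolve weak signals.

What can she say if nothing turns up?

Given sufficient depth and no plasmid-specific coverage, she can say "not detected in the reads". Loss during growth or DNA preparation remains possible. A plasmidSPAdes negative alone would not suffice, because it misses plasmids at chromosome-like depth.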